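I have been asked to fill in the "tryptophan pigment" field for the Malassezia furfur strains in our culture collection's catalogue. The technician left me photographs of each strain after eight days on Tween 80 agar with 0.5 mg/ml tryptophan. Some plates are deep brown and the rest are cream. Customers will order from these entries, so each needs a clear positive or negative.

I can enter the positives, but cream on this agar could hide a capable producer. Pigmentation depends on strain, carbon and inorganic sulfur as well as nitrogen. I'll regrow everything on peptone-free mDixon with 0, 0.1, 0.25 and 0.5 mg/ml tryptophan at 30 °C, comparing each strain with its tryptophan-free plate on days 4 and 8. Pale strains then get about ten days on glucose, salts and lipid medium containing sulfate. Nobody knows how often Tween 80 agar misleads, so a negative entry needs good growth, paleness on both bases and chemical confirmation.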